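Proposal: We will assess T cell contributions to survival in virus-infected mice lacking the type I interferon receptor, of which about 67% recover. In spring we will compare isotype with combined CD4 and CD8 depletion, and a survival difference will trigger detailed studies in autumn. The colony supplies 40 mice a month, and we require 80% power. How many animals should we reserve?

Review: The number depends on your decision rule, which lets the biggest perturbation determine whether anything else is tried. Yet a half-dismantled system can do worse than a fully dismantled one, since the remaining parts still act. A yeast protein missing some phosphorylation sites can jam in its complex, while one missing the whole cluster works, probably because it binds more loosely.

Your spring experiment tests only the equivalent of that last mutant. However well powered, it could come out null and cancel autumn's work despite large subset effects.

In these mice, double depletion can leave better survival than either single depletion. The cause is unsettled and findings across models are inconsistent, so budget to check it. Schedule isotype, anti-CD4, anti-CD8 and combined arms concurrently, and size them for the singles. With three comparisons at 0.05/3, reserve about 25 per arm to detect a fall to 20%, or 70–80 per arm for a fall to 40%. Put all four arms in every monthly cohort. Allow three weeks for daily weights and terminal tissue virus, and let a change in survival, recovery or clearance in any arm trigger the autumn studies.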